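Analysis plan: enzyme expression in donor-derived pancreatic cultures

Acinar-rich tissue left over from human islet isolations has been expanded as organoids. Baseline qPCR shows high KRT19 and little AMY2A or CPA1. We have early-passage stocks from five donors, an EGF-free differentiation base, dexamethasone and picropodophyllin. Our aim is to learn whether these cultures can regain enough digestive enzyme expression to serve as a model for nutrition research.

Loss of ductal transcripts does not show that a culture has matured. In mouse acinar-derived organoids, dexamethasone and picropodophyllin set redifferentiation in motion, yet leaving them in dampens the later climb in enzyme mRNA while ductal and proliferation markers still decline. Human cells are untested, so we will treat early withdrawal as a hypothesis to check in each donor.

The main arm will receive 10 µM dexamethasone plus 0.2 µM picropodophyllin during days 0–4, followed by base alone through day 8. Medium will be fully replaced every two days. Comparison arms will receive base only, both compounds for eight days, or the four-day treatment followed by each compound separately during days 4–8. RNA will be collected on days 0, 4 and 8.

AMY2A and CPA1 will decide the outcome. With ΔCt defined as target Ct minus reference Ct, the fold benefit of removing a compound is 2^(ΔCt of its add-back arm − ΔCt of the main arm). Values consistently above 1 across donors will support withdrawal, provided the main arm also exceeds base only.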